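Biotin that cannot cross a membrane labels only surface receptors. I read that this matters in muscle cells lacking a matrix protein, where the surface pool can shrink while the total holds steady. Dividing phosphorylation by the total includes receptors the ligand never meets, concealing stronger activation of the exposed ones.

My other reading was on antibiotic testing by light scattering. Susceptible bacteria can show opposite spectral changes, or none, so their mean looks nearly untreated. Classifying each cell and taking a vote avoids this. Both accounts warn against lumping together parts that react differently.

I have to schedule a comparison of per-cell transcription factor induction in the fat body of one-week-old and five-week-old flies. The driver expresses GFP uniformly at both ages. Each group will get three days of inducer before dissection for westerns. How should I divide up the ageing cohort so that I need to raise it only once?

Any cells that accumulate no factor would be my internal receptors, or my unchanged bacteria, lowering the ratio below the responders' true value. If fewer cells responded in old flies, I could wrongly report that every cell induces less. A majority vote won't transfer, though, because my responders might be outvoted. I need their proportion.

GFP cannot supply it, since a driver active everywhere may leave another protein detectable in just a minority. I will split every collection, induced and uninduced, between lysis and fixation on the same day. The fixed tissue gets an antibody against the factor and an independent nuclear stain. I will score the responding fraction per fly against age-matched controls, treating flies as the replicates, before converting either age's blot ratio into a per-cell level.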